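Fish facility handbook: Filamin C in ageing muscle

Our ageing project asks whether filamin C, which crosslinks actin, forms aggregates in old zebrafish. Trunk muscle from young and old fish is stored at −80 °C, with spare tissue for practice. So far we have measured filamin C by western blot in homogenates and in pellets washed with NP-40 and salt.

Gentle washes leave actin behind, probably carrying working filamin. If old fish lose this pool, pellet signal could drop despite increased aggregation. That risk is inferred from another protein, so test it here.

1. Use 50 mM HEPES, pH 7.5, at 0–4 °C to limit degradation. Keep every pellet.
2. Remove soluble protein by extracting 10% homogenate twice in 0.5% Triton X-100 (20,000 × g, 20 minutes).
3. Clear light material with two washes in 1.6 M sucrose, 0.5% Triton. From here, spin at 130,000 × g for 45 minutes.
4. Loosen remaining assemblies for 16 hours in 1 M NaCl containing 40 units/mL DNase I, 20 mM MgCl₂ and 30 mM CaCl₂. Spin, then wash without DNase.
5. Strip residual protein with two 0.5% sarkosyl washes. Dissolve in 8 M urea, 1% SDS.
6. Validate on spare muscle first, because interpretation depends on it. Wash harder if actin remains detectable, and more gently if a known aggregate vanishes.
7. Judge aggregation from this fraction, blotting homogenate and gentle pellet alongside to reveal opposing changes.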